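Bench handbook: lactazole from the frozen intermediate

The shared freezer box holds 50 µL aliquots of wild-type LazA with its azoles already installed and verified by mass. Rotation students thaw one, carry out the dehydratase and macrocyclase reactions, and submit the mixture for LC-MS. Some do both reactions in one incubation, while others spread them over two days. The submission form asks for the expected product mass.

1. Record when the macrocyclase went in, because its timing determines the product even with correct azoles.
2. If dehydration finished beforehand, enter Dha4-lactazole (−18 Da, m/z 692.20, 2+), because all five free serines react.
3. If both enzymes entered together, enter +18 Da (710.21), because ring closure apparently outruns one native dehydration.
4. Request both traces plus native 701.20, since a single trace can hide the main product.
5. For native lactazole, restart from unmodified precursor with every enzyme present, because both staged routes mainly give something else.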